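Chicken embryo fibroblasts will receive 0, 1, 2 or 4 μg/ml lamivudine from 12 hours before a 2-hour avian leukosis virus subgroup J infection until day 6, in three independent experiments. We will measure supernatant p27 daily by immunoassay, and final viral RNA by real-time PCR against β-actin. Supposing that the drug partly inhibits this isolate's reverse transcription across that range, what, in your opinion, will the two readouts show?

Both readouts should show a dose-dependent reduction in virus, with infection persisting at all three concentrations. Supernatant p27 will be low in every group at first, then climb fastest in untreated cultures and most slowly at 4 μg/ml. Day 6 viral RNA, normalised to β-actin, should follow the same order, although neighbouring doses may overlap.

The 12-hour pretreatment gives the cells time to convert lamivudine to its active triphosphate, which terminates viral DNA synthesis. Fewer cells acquire a provirus, so less viral RNA and p27 are made. Because the drug remains present, each subsequent round of infection is also impeded, and the curves should separate over several days. Proviruses that do form are still expressed, so neither signal will disappear.

Drug damage to the fibroblasts could in principle lower p27 too, but it would require substantial cell loss or metabolic impairment. These doses are roughly 4–17 μM, and lamivudine is a poor inhibitor of host replicative polymerases, generally harming cultured cells only at far higher concentrations. In addition, normalising to β-actin means that simply having fewer cells would not produce a matching fall in the RNA result. Toxicity is therefore an unlikely explanation, and lower p27 together with lower normalised viral RNA can be read as partial inhibition of viral replication.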